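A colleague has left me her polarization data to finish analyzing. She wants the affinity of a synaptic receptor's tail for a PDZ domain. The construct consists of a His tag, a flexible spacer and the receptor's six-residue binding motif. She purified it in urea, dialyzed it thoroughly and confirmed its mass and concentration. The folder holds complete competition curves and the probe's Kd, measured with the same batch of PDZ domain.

Rejecting these curves because of the urea would waste sound data. Denaturation is a concern when local structure positions two separated motifs for simultaneous binding, since that arrangement may stay lost while the stronger motif keeps binding. This construct has just one short motif on a flexible spacer, so there is no such arrangement to lose. I'll use the preparation as it is, fit the competition curves with her measured probe Kd, and report the affinity with its uncertainty.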